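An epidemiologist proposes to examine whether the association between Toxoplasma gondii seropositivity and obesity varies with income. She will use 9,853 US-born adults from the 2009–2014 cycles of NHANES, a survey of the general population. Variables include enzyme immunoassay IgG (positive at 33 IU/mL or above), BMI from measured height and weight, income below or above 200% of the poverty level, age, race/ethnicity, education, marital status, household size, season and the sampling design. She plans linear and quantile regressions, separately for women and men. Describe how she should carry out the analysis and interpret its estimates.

She should fit survey-weighted regressions of BMI on seropositivity, income group and their interaction, separately for women and men, adjusting for age, race/ethnicity, education, marital status, household size and season. The interaction coefficient answers her question: it estimates how much the adjusted BMI difference between seropositive and seronegative adults differs between income groups.

With higher income as the reference, the seropositivity coefficient is the difference in kg/m² in that group, and adding the interaction gives the difference at lower income. She should report all three with confidence intervals, because significance in one group and not the other does not establish that they differ.

NHANES oversamples some groups and recruits in clusters, so she should divide the appropriate two-year weights by three, specify strata and primary sampling units, and analyse US-born adults as a subpopulation of the full design. Age should be modelled flexibly, since seroprevalence rises with age and BMI varies nonlinearly with it.

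Linear regression describes mean BMI. Quantile regressions, for example at the 25th, 50th, 75th and 90th percentiles with replicate-weight standard errors, show whether the association is a uniform shift or is concentrated at the heavy end, which matters most for obesity. Their coefficients compare percentiles of distributions, rather than changes in individuals.

Because IgG marks infection at an unknown earlier time and BMI is measured once, the estimates describe associations among US-born adults, which is what she set out to examine.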